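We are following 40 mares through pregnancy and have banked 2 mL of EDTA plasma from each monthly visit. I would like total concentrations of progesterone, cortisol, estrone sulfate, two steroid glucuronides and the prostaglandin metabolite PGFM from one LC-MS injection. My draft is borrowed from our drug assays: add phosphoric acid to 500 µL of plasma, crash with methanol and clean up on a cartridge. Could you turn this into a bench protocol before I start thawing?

Replace the phosphoric acid with a short proteinase K digestion, then precipitate with zinc sulfate and methanol. Hormones bound to protein can follow it into the pellet, and phosphoric acid can make recovery worse. Digestion improves it, probably by releasing them first. You still need the precipitation, since a cartridge alone can pass enough protein to foul your column.

1. Mix 500 µL of plasma with internal standards for 5 minutes at 4 °C.
2. Add 10 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, for about 0.4 mg/mL and 5 mM.
3. Shake hard at 37 °C for 15 minutes.
4. Add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Shake for 10 minutes at 4 °C.
5. Spin at about 3,200 × g for 10 minutes at 4 °C.
6. Combine 750 µL of supernatant with 450 µL of water. At about 25% methanol, it needs no evaporation before loading.
7. Load onto about 20 mg of conditioned HLB. Wash with 1 mL of water and 1 mL of 5% acetonitrile, then elute with 1 mL of acetonitrile. Avoid strong anion exchangers, which may trap estrone sulfate.

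The evidence for this approach is narrow, so confirm it in mare plasma first. Prepare aliquots with and without enzyme at three spike levels. Percent recovery is 100 × (area when spiked before preparation)/(area when spiked afterwards), corrected for transferring only about 59% of the liquid. Use raw areas, because internal standard ratios hide losses.

Spikes may bind differently from native hormones, so compare endogenous yields in pregnant and nonpregnant mares too. Check that yields level off with digestion time, run an enzyme blank, and assess accuracy with reference plasma. If you later add parent prostaglandins, test their stability at 37 °C separately.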